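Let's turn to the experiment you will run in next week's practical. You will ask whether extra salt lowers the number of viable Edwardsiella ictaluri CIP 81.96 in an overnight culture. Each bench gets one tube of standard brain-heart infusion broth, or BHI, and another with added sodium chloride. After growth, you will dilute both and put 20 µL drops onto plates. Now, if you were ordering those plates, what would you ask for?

Most of you would say BHI agar, since the bacterium likes the broth. Do that with this strain and you get patches where you wanted colonies, and you have nothing to count. Ask for BHI agar containing bovine liver catalase at 100 units per millilitre, and you get separate colonies.

Why? Catalase breaks down hydrogen peroxide, so perhaps peroxide in the agar stops lone cells while crowded ones shield each other. Or perhaps the colonies just run together on plain agar. You can use the recipe without choosing between those ideas.

Start by autoclaving the agar and cooling it to between 45 and 50 degrees Celsius, so that you don't cook the enzyme. Add freshly dissolved, filter-sterilized catalase. With powder at 2,500 units per milligram, that means 40 milligrams per litre. Pour immediately, and keep the plates somewhere cold and dark.

On the day, make tenfold dilutions from each tube and put down several drops of each. Incubate overnight at 30 degrees, count, and come back at 48 hours for stragglers. Take your average colonies per drop, multiply by the dilution factor and divide by 0.02 millilitres. That is your colony-forming units per millilitre, and you compare it between the tubes.

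Yes, at the back?

"Can we be certain it'll work on the cells that have been sitting in salt?"

No. It gives countable colonies with this strain, but I can't promise that every salt-stressed cell will grow. To see what difference the enzyme makes to those cells, drop the same dilutions onto an equally dry plain plate from the same agar batch. That still won't reveal cells that both plates miss, which is why we report colony-forming units. For your salt comparison, count both tubes on catalase agar.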